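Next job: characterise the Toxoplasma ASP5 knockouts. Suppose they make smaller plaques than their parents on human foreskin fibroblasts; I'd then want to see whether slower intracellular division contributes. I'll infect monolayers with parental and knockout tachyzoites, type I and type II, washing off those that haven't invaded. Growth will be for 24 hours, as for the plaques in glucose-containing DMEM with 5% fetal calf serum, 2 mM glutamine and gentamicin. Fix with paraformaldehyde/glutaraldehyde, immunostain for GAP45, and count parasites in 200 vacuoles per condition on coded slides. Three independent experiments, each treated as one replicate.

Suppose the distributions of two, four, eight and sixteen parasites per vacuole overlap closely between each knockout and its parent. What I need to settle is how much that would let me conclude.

The obvious reading is that the knockouts divide at about the parental rate once inside a cell. With 200 vacuoles scored blind in each of three experiments, an appreciable delay should shift the distribution towards twos and fours. Washing off uninvaded parasites keeps late entry from blurring that comparison.

Could rich medium be covering for a weakness in nutrient uptake? ASP5 processes proteins destined for the vacuole membrane and host cell, so such a weakness is conceivable. But to mislead me, the medium would have to rescue division here while failing to rescue it in the plaques, and both assays use the same medium on the same cells. The plaques are small with those nutrients supplied. Growth in poorer medium is a separate question.

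The obvious reading holds. Under these conditions, losing ASP5 causes no appreciable slowing of division over the first 24 hours in either type I or type II parasites. The smaller plaques more likely arise elsewhere in the lytic cycle, such as egress, motility, invasion or extracellular survival.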